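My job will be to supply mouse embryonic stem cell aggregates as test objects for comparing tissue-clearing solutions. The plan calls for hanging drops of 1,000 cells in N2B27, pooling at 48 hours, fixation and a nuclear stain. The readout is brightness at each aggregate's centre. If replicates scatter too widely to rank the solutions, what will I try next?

These test objects build themselves, and I'd be calling them identical because their inputs are. That inference needs each input to become one object, which may be true only under the conditions where the method was established.

Single aggregates are the rule for drops with serum and LIF, and for N2B27 in round-bottomed wells. My N2B27 drops will typically hold several of differing sizes. Light would cross a different depth in each, so I could mistake size variation for erratic clearing, and small aggregates would flatter a weak solution.

Before adjusting any chemistry, I'll photograph about ten intact drops to see the number and spread. Then I'll seed equal, counted inputs into non-adherent, round-bottomed 96-well plates, check for one aggregate per well at 48 hours, and measure diameters, keeping the aggregates separate until they are fixed.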